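**Retuning photoswitches**

When a trained neural network simulation fails after its connection strengths are shuffled, it is tempting to conclude that learned wiring produced the whole benefit of training. But shuffling also deprives some neurons of adequate inhibition, probably destabilising activity. An intervention aimed at one property has disturbed another that uses the same parts.

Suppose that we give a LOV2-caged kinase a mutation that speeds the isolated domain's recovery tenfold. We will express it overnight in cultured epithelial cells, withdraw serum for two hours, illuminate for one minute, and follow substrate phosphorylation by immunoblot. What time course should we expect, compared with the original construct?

Here too, a single change is being asked to act cleanly. The mutation stands in for shuffling, recovery for wiring, and inhibition of the kinase in darkness for stable network activity. If that inhibition weakens, the baseline will rise and the fold response shrink, and we could wrongly conclude that brief activation signals poorly. The network cannot tell us the direction of this change, which comes from experience with LOV2–Cre.

In that fusion, recovery mutations often increase dark activity, possibly by loosening the dark fold, and a surviving switch can speed up far less than the isolated domain. Results across labs are mixed, so for a kinase both are suspicions to check.

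1. Build several variants, anticipating higher baselines.
2. Blot each beside the parent, lit and unlit, at matched expression and culture times.
3. Report dark phosphorylation separately, and discard leaky or unresponsive variants.
4. For the rest, sample from seconds to minutes after illumination and compare decay with the parent's, allowing that phosphatases may limit it. Do not assume a tenfold gain.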